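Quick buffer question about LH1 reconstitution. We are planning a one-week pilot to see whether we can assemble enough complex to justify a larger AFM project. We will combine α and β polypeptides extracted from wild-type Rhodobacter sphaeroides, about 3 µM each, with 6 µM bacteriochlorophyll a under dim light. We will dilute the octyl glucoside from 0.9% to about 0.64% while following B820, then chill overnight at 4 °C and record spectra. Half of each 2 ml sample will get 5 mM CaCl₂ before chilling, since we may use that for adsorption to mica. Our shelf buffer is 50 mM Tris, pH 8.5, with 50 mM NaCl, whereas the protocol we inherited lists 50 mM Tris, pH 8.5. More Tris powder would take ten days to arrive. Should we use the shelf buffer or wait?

Let's ask what an extra 50 mM NaCl could do to the step that drives assembly. We are taking octyl glucoside from about 31 mM to 22 mM, into the region of its critical micelle concentration, typically 20 to 25 mM. A lot of salt would lower that threshold, leaving more micelles to keep the subunits dispersed. For a nonionic detergent, though, a substantial shift takes hundreds of millimolar NaCl. We expect only a few percent here, less than the effect of chilling, and we are following B820 as we dilute, so we will see where the transition falls.

Could the salt act on the polypeptides themselves? With very little of it, like charges repel and can hinder association, while with a great deal we weaken helpful ion pairs and encourage nonspecific aggregation. Taking the usual pKa of about 8.1, our Tris contributes roughly 15 mM ionic strength, so we are moving to about 65 mM. That is a large relative change, but it still leaves us in mild conditions for a complex held together mainly by helix packing, histidine coordination of the pigment and hydrogen bonds. The pH is the same in both buffers and will rise similarly in the cold, so the bacteriochlorophyll faces no new hazard.

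The calcium half deserves a thought, because 5 mM CaCl₂ adds 15 mM ionic strength, and the background salt will mute any effect due purely to screening. But we are asking whether assembly tolerates calcium, and both halves share the same NaCl, so the comparison holds. Sodium can also compete with calcium at mica, yet membrane proteins are routinely adsorbed at higher monovalent salt than this, and we can choose the deposition buffer later. Our pilot ends with spectra.

Finally, would a poor yield leave us wishing we had waited? We would suspect pigment quality, the polypeptide preparation or the detergent endpoint well before this much salt, and ten days of waiting, longer than the pilot itself, would fix none of them. We can be quite confident in the shelf buffer, so let's use it and start now.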